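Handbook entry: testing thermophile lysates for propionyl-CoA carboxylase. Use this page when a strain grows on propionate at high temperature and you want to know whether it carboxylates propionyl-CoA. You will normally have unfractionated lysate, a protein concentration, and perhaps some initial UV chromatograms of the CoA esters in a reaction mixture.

1. Make free methylmalonate your first target. Hot lysate can cleave methylmalonyl-CoA almost as it forms, leaving neither a UV product peak nor material for conversion to succinate.
2. Combine lysate with 100 mM Tris (pH 7.8), 1 mM propionyl-CoA, 40 mM NaH¹³CO₃ and 5 mM each of ATP, MgCl₂ and dithioerythritol. The label identifies newly fixed carbon.
3. Incubate at growth temperature, stopping portions at 0, 5 and 10 minutes. Include tubes without ATP and without propionyl-CoA, because real product requires both.
4. Evaporate under nitrogen. Never heat with acid, which can decarboxylate the analyte.
5. Make the residue volatile with 1:1 MTBSTFA and anhydrous acetonitrile (70°C, 30 minutes).
6. Measure m/z 290 by GC-MS, subtracting the natural contribution found with unlabeled standard, roughly 24% of m/z 289. Check retention times, because succinate shares these ions. A rising signal is qualitative evidence.
7. Spike hot lysate with methylmalonyl-CoA, since this procedure is not widely validated. Persistence means UV detection suffices. Loss without methylmalonate means you should look downstream.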